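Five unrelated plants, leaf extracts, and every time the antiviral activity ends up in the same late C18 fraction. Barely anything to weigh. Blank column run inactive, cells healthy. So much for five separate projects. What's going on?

My bet is chlorophyll breakdown products, especially pheophorbide a and pyropheophorbide a. Any green leaf can supply them, they elute late, and they damage viral envelopes at tiny concentrations, particularly in light. Next come free fatty acids such as linolenic acid, though they usually need more mass. Last is a contaminant from extraction, which a column blank would miss.

Look for red fluorescence under 365 nm light and absorbance near 410 and 665 nm. By positive ion LC-MS, those two pigments give m/z 593 and 535. Buy pheophorbide a, quantify it in each fraction by HPLC at 650 nm and see whether the amount present explains your activity. Tens of ng/mL can be enough, but potency varies between labs, so run its dose response with your own virus, cells and lighting.

Also preincubate virus with each fraction under room light and under foil, keeping the dark set dim through infection. A big loss of potency in the dark points to the pigments, but they can stay active there too. If they fall short, look for fatty acids at m/z 277 and 279 in negative mode, and take a leafless blank through the whole procedure. Both pigments and fatty acids should favour enveloped viruses over nonenveloped ones.

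Before abandoning the five projects, look for extracts that protect clearly better than their pheophorbide a content predicts, diluting until that prediction is well below 100%. You can also strip the pigments with graphitised carbon and retest in dim light, alongside untreated extract because carbon also traps planar actives. Anything specific to one plant may have been masked.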